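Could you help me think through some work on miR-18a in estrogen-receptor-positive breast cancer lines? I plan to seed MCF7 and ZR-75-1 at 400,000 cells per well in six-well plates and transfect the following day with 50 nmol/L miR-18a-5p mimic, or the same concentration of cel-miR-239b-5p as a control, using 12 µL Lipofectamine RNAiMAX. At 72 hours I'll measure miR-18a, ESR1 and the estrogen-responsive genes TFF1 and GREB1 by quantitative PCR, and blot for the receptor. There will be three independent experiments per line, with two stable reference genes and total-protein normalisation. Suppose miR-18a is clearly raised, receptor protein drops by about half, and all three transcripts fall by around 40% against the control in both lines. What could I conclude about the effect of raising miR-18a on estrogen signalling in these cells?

You could conclude that raising miR-18a lowers estrogen receptor expression and dampens estrogen-responsive transcription in both lines under your culture conditions.

The measurements support one another. ESR1 mRNA and receptor protein fall together, and the drop in TFF1 and GREB1 indicates that losing half the receptor reduces its output. Replication in two lines, with stable references and total-protein normalisation, makes a cell-line quirk or loading artefact unlikely.

A mimic at 50 nmol/L can compete with endogenous microRNAs for Argonaute, but your control delivers the same amount of small RNA with the same lipid, so that burden should be largely shared. Competition would also tend to release microRNA targets from repression. To explain your result, it would have to be much stronger with miR-18a and then indirectly suppress this particular pathway, which is unlikely.

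The simpler explanation is repression through the miR-18a site in the ESR1 3′ untranslated region, leaving less receptor to drive TFF1 and GREB1, although this experiment does not itself test direct binding.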